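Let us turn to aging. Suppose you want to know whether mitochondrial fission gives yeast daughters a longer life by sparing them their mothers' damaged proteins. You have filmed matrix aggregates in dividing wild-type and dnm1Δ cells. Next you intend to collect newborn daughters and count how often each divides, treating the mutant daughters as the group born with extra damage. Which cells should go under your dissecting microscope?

Before spending weeks on lifespans, consider that those mutant daughters may be born unusually clean. With Dnm1 gone, fusion weaves mitochondria into nets, which gather aggregates and can hold them in the mother. Your supposed high-damage group could be the opposite.

Collect daughters from dnm1Δ fzo1Δ, where mitochondria remain tubular, and verify what each inherits. Add dnm1Δ mgm1Δ, whose matrix is probably discontinuous, to examine leftover clustering. Then relate inherited aggregates to lifespan within each strain, remembering that these cells also lack fusion, which could itself affect aging.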